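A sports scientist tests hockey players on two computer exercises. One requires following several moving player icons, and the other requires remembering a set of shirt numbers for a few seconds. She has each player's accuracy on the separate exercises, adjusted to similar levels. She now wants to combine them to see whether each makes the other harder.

Start both exercises together, show both probes together, and only then request one randomly chosen answer.

**Why not track during the number delay?** Players may favour tracking while memory absorbs the cost, making tracking look independent.

**Would matched difficulty and answering about tracking first solve that?** No, because the numbers must still survive the entire tracking task.

**What would show mutual interference?** Both accuracies would fall below single-task baselines using identical displays, although the competition could involve encoding. Evidence for the design is limited, so check each player's pattern.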